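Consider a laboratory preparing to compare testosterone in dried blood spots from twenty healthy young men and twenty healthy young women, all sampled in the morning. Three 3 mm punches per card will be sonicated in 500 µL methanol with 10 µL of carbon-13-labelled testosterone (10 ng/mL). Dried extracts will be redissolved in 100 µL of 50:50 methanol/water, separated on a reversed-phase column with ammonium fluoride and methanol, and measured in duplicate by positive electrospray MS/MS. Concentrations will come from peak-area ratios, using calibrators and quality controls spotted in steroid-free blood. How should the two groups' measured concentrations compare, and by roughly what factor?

If this comparison failed despite good controls, the likeliest cause would be something present in real blood but absent from the steroid-free matrix. DHEA and epitestosterone share testosterone's mass, and co-elution would disproportionately inflate the women's values. Halving the ratio would require interference equal to their entire testosterone signal. Reversed-phase chromatography routinely separates these isomers, so this is unlikely, and qualifier-ion ratios would help reveal it.

Alternatively, controls might pass at concentrations above the female range while the women's peaks approach noise. Three punches contain roughly 9 µL of blood, giving about 25 to 35 pg of testosterone for men and 1.5 to 2.5 pg for women. The latter is small but within reach of a sensitive triple quadrupole, particularly with ammonium fluoride enhancing ionisation. The co-eluting carbon-13 standard corrects for ion suppression, and a low control at female concentrations would confirm adequate precision.

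Neither risk is likely to overturn the comparison. The men's concentrations should be roughly 15 times the women's, plausibly 10 to 20 times, with essentially no overlap. Rough whole-blood values would be 3 ng/mL and 0.2 ng/mL respectively.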